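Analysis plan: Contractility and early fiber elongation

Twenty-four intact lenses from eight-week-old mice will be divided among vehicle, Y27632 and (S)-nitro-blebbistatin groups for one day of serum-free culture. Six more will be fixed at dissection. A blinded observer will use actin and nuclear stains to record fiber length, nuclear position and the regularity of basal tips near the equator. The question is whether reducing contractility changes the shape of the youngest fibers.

Each image records a fiber's position, its response to the medium and its response to the drug. The youngest fibers normally have smooth hexagonal bases, and their slightly older neighbors extend posterior lamellipodia. Without FGF2, packing distorts and surplus protrusions form. At 5–25 ng/mL, protrusions are overly restrained and tips sit more tightly. Borrowing the 100 ng/mL used for explant differentiation would therefore risk altering our outcome in every group.

All cultures will instead receive 1 ng/mL FGF2, which allows elongation with nearly normal shape. Subject to a toxicity check, Y27632 will be used at 50 µM and nitro-blebbistatin at 40 µM. The latter has little margin, since fibers look abnormal at 50 µM.

Because these amounts have little quantitative backing, the first analysis will compare vehicle and uncultured lenses zone by zone from the fulcrum. Disagreement will trigger a series at 0, 0.5, 1 and 5 ng/mL, followed by new cultures at the most faithful dose. We will then assess treatments, reading shorter fibers with apically displaced nuclei as evidence of actomyosin inhibition.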